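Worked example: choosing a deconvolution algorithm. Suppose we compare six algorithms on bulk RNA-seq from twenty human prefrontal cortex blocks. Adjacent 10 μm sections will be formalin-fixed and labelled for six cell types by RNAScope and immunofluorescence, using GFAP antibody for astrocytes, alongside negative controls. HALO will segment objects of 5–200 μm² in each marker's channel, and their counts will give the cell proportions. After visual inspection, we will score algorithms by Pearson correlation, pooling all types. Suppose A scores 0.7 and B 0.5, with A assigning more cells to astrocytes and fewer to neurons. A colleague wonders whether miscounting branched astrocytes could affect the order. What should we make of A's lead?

If I chose A and it later proved the worse algorithm, where would I have gone wrong? The negative controls could be clean and the outlines could follow real staining, yet neither would show that one object equals one cell.

GFAP labels filaments running through an astrocyte's branches. A 10 μm section cuts those branches into separate profiles, many belonging to cells whose nuclei lie outside the section. A fragment just 1 μm wide and 5 μm long passes the size threshold, and nothing described requires it to contain a nucleus. One astrocyte can therefore be counted several times, while compact cell bodies are counted about once. That inflates the astrocyte share and depresses all the others. As a rough illustration, threefold overcounting turns a true 15% into 35%.

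Could missed cells offset this? Many grey matter astrocytes express little GFAP, which pushes the other way. But I have no reason to expect cancellation, and with such a low size threshold I think fragments are likely to dominate, especially near white matter and the pial surface.

Then I ask whether the score would notice. A pooled correlation across six types is driven largely by their average abundances. Moving one type by twenty percentage points, and shrinking the rest, could plausibly shift correlations by 0.2 or more. The error would repeat across all twenty blocks, and it favours precisely A's pattern of more astrocytes and fewer neurons.

So I would not accept A's lead as evidence of greater accuracy. It may well reflect agreement with a biased reference, although B is not thereby proved better. I would resegment on DAPI nuclei, assign each one identity, and check against manual counts, ideally with SOX9 or ALDH1L1. Then I would rescore with per-type correlations and absolute errors, and also with astrocytes excluded and the remaining proportions renormalized.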